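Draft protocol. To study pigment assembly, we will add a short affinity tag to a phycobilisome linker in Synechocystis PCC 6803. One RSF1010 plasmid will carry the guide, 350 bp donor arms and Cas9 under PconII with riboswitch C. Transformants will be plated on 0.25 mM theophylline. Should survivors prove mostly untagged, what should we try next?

Comments. Both control elements hold expression down. Whenever a harmful enzyme is restrained this way, its induced level may fall short of the work required. Here Cas9 probably cannot reach all twenty or so chromosomes, so you could abandon a perfectly good tag. Nor does low output guarantee tightness, since C is both weak and leaky. Pair a strong promoter with a tight switch:

1. Assemble Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9.
2. Include PnrsB driving LVA-tagged MazF.
3. Select without inducer, then plate dilutions with and without 0.25 mM theophylline. Look for heavy killing relative to a control lacking Cas9 expression.
4. After 10–14 days, screen green colonies for loss of the untagged allele.
5. Cure on nickel and confirm plasmid loss.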